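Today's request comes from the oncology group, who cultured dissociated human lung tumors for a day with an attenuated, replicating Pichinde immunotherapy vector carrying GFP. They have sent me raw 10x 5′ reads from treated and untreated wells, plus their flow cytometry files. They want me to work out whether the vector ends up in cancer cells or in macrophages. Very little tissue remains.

First I'll realign everything to a human reference with the NP, GP, L, Z and GFP coding sequences annotated as genes. Spending scarce tissue on custom priming would be premature, because standard oligo-dT catches Pichinde RNA despite its missing poly(A) tail. In blood cultures, about a third of monocytes register after a day.

Then I'll calculate each cell type's share with any vector count, checking untreated wells and treated empty droplets for background. Tumor material is unproven, so I'll pilot one specimen against GFP cytometry before trusting the rest.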